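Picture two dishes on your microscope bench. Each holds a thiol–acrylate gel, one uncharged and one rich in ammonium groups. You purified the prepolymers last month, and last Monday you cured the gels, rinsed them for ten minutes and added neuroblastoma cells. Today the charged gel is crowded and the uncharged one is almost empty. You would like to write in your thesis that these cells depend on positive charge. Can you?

A hydrogel chemist would notice those ten minutes, because they were the only cleaning after curing. Gels made from pure ingredients can still hinder attachment, probably by releasing loose polymer or solvent, and strong charge hides the problem.

So dialyze finished gels of both kinds for several days, changing the water daily. Seed them beside rinsed gels, with matched disinfection, and divide charged by uncharged cell density for each treatment. Even a tenfold gap can close, though few systems have been checked. If your uncharged gel catches up, your cells did not need the charge.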